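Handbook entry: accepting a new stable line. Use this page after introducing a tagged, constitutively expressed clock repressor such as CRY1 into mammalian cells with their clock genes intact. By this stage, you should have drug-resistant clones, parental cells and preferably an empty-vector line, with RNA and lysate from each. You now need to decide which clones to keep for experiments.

Never require more total protein than the parent has, even as a first pass. CRY1 inhibits CLOCK-BMAL1, which drives both endogenous CRY1 and the PER proteins that stabilize it. A clone can therefore carry over tenfold more mRNA, repress its targets more strongly, and still contain less CRY1. This is possible even without detectable rhythms.

1. Compare samples grown in the same format, because suspension culture alone can lower CRY1.
2. Probe for the tag to establish that full-length protein is made. Carry every positive clone forward, since faint ones may work well.
3. Probe equal loads with a CRY1 antibody, separating the slower tagged band from the native one. Choose exposures suited to signals at or below parental, and record each band and the sum. A diminished native band suggests active feedback.
4. Measure a direct target such as DBP in every positive clone, because this tests function. Subtract reference Ct from target Ct to get ΔCt, subtract the control ΔCt to get ΔΔCt, and calculate 2^(−ΔΔCt). Expect a value below one. Avoid glycolytic references, which CRY can repress.
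5. Blot for other loop members to corroborate the result. PER1 and PER2 should decrease, while BMAL1 should increase, probably through loss of its NR1D repressors.
6. Where total CRY1 is low, measure its total mRNA and check whether the tag could hide the epitope. Silencing and poor detection also give weak bands.
7. Rank by reproducible repression and fit to the loop pattern, taking cutoffs from control replicate variation. Reject clones without tagged protein or a target response. Ignore the phenotype under study, since selecting on it makes the experiment circular.
8. Confirm the pattern in independent clones to guard against clonal quirks, and record them as having increased activity.

Accept low protein without demanding it. The evidence is sparse, faster degradation remains a proposal, and no typical decrease is known. The drop may be absent with short induction, degradation-resistant mutants, hosts lacking the loop, or proteins that control neither themselves nor their stabilizers.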